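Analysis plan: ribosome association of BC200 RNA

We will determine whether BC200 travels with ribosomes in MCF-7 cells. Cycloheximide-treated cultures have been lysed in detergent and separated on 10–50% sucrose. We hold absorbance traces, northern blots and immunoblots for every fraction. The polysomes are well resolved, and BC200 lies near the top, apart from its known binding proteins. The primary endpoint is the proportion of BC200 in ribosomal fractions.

Such profiles record only contacts that survive lysis and centrifugation, and mild fixation may not preserve them. We will therefore treat cells with 0, 0.5, 1, 2 and 3% formaldehyde for 10 minutes at room temperature, quench with glycine, and sonicate in lysis buffer, which fixed polysomes tolerate. Retention will be BC200 signal at 40S and heavier divided by its gradient total. We will adopt the dose where retention plateaus, or the highest allowing efficient lysis, accepting broader peaks. We anticipate about 2%, although that figure has narrow support.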